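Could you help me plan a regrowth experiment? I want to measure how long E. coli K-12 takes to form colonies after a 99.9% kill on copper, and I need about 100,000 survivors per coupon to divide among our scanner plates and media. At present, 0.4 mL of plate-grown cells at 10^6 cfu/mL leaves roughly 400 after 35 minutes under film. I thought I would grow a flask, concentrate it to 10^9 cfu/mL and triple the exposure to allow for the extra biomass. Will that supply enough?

Keep growing the cells on plates and keep the 35 minutes, changing only the density. Flask-grown cells are tougher, and tripling exposure deepens the kill, so either would change whose regrowth you measure. On copper metal, extra biomass need not give the protection that binding arithmetic suggests. Survivors equal density × volume × surviving fraction, so 10^9 cfu/mL in 1/500 nutrient broth should provide about 400,000. Evidence is slim and mixed across labs, so before scanning, confirm similar log reductions at three densities run together from three independent cultures.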